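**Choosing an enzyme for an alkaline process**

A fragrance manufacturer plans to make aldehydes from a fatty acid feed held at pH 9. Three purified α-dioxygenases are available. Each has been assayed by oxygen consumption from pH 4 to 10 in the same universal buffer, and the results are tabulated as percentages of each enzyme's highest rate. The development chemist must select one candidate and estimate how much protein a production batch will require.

Both decisions require rates measured in a buffer that the enzymes tolerate. Members of this family can be strongly inhibited by phosphate, a usual ingredient of universal mixtures, and by sulfonate buffers such as PIPES. A mixture carries its inhibitor through the entire pH range, with an effect that may vary with protonation and between enzymes. Percentages therefore need not cancel it. A good candidate may appear inactive at pH 9, and the protein requirement may be overestimated by an order of magnitude.

Rebuild the profiles before ranking the candidates.

1. Prepare individual 0.2 M stocks, titrated at the assay temperature. For 100 mL, use 1.64 g anhydrous sodium acetate with HCl (pH 4–6), 2.42 g Tris base with HCl (pH 7–9), or 1.50 g glycine with NaOH (pH 9–10). The working concentration is 0.1 M.

2. Obtain a benchmark for each enzyme in Tris at pH 7 and 25 °C, using 2 mM myristic acid and 1% (v/v) Triton X-100.

3. Measure initial oxygen uptake across the range, verifying pH at the start and finish. Include both Tris and glycine at pH 9, where the comparison bears directly on the process.

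4. Screen any other proposed buffer by adding graded amounts to the benchmark assay, holding pH and ionic strength constant. Discard it if activity declines with dose by more than replicate variation.

5. Draw one series per buffer. A discontinuity at a shared pH is a buffer effect and must not be averaged out. Verify any sharp optimum in another buffer, and remember that poor fatty acid solubility can depress the acidic end.

Select and dose the enzyme using absolute rates at pH 9 in the intended process buffer. Because buffer sensitivity is documented for few homologues, test all three. The universal mixture remains usable only if it reproduces the single-buffer rates throughout.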